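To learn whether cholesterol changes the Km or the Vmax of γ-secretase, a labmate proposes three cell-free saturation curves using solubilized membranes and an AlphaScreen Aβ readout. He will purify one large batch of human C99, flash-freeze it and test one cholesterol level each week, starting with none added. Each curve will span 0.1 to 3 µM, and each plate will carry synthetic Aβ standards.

The age of the C99 will rise in step with the cholesterol. Accounts of one assay of this type describe low-substrate readings that scatter and stop diluting proportionally when C99 is frozen, worsening especially after the first week at −80°C. He could therefore credit cholesterol with a Km shift caused by storage. His top points could remain high and his standards could look excellent throughout.

He should run all three cholesterol levels side by side on C99 that has just been purified, and make a new preparation for each repeat.

Should he have to fall back on frozen aliquots, they need testing at the age at which they will be used. That means triplicate 0.1 µM reactions and inhibitor blanks, each read at three twofold dilutions against standards with matching C99, with Aβ in the linear range. Disagreement among replicates, or among back-calculated concentrations beyond replicate error, rules the stock out. Even a passing stock needs one comparison with fresh protein before he quotes a Km.

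I recommend replacing the weekly schedule with parallel curves on purification day.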